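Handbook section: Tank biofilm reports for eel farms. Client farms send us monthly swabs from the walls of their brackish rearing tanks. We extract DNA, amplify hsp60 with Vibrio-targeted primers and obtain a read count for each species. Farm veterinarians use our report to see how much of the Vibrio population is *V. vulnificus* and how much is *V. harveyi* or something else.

*V. vulnificus*, like *V. cholerae*, has an hsp60 gene on both chromosomes. This may combine with primer affinity to inflate its share, roughly twofold when it shows 20–25% of reads. *V. harveyi* can be undercounted, so raw rankings may mislead.

1. Filter at 90% identity to Vibrio references initially, because looser cutoffs can admit *Photobacterium*.
2. Assign reads to both gene copies and total them by species, so that neither copy is lost.
3. Extract and sequence even and uneven blends of counted cells alongside the swabs, because copy number alone cannot predict recovery.
4. Calculate e = read share / cell share from the even blend to capture the combined bias.
5. Report p_i = (r_i/e_i) / Σ(r_j/e_j), where r is the swab's read share. Vary e for uncalibrated species and give an interval, since they affect every share.
6. Confirm that this recovers the uneven blends. The expected bias rests on limited evidence and may differ with our protocol.
7. Run total Vibrio qPCR, because sparsely colonized swabs give few usable reads.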